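Is a molecule still the same molecule once you have labelled it? Consider the A2A adenosine receptor, which relays messages into cells. With a bulky purification tag on its inner tail, it binds blocking drugs normally but needs far more stimulant to respond, probably because the tag impedes its signalling partner.

Plant biologists face something similar when they map a protein pair by putting part of a fluorescent protein on each. Exchange the parts, and a glow seen in two kinds of organelle may appear in just one, possibly because an address signal is obscured. In each case, one reassuring observation conceals a change in what the molecule does.

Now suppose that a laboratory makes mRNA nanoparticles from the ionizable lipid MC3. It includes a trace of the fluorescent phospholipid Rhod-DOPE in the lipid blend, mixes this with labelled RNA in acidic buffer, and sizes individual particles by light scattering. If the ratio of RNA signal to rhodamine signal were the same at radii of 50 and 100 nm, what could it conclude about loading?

Once again, the interpretation rests on a tagged molecule keeping its old habits. The phospholipid corresponds to the protein, rhodamine to the tag, and the particle's shell to the expected address. A shell dye should give twice the ratio at twice the radius, so a constant ratio would seem to show that large particles pack RNA half as densely.

That conclusion would be wrong. In such particles, premixed Rhod-DOPE increases with volume, so a nearly constant ratio is just what even packing produces. The probable culprit here is charge rather than obstruction: the dye-bearing lipid is negative, like RNA, and both can be drawn inside by MC3, which is positive in acid.

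The laboratory should fit log brightness against log radius for each colour separately. Two slopes near 3 would support uniform loading. For RNA per unit of surface, it should put the label on the PEG-lipid that coats the particle, and confirm a slope near 2.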